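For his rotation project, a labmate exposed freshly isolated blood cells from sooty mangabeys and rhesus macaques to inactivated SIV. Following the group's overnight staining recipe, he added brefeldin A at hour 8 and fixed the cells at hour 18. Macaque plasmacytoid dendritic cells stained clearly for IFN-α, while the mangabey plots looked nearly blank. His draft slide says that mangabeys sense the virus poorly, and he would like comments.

The customary 8-hour wait gives a response time to develop, but everything secreted meanwhile is lost to staining. Mangabey IFN-α expression surges within 2 hours and declines before the macaque response does, so his blank plots could show cells that have already finished.

He should split a new, immediately processed draw from each species, add 10 µg/mL brefeldin A at 2, 4 or 8 hours, and fix at hour 18, treating 2 hours as the main condition. Until he has done that and checked early mRNA, the slide's claim is unsupported.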